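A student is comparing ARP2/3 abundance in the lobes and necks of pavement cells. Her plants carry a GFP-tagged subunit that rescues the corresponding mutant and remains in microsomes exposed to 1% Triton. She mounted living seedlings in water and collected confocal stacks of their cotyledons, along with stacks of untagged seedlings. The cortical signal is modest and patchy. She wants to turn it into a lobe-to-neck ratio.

The intensity of a region can be written as I = B + kRC, where B is background, k is detection efficiency, C is the original concentration of tagged protein, and R is the fraction retained during preparation.

R becomes a concern when leaves are fixed with aldehydes and then exposed to detergent. That treatment can remove ARP2/3 regardless of its stability in microsomes, and it calls for MBS crosslinking before and during fixation. These seedlings, however, were imaged alive in water. Their membranes were intact and nothing was extracted, so R = 1 and no crosslinker is needed.

Ordinary background subtraction therefore applies. At equal depth and settings, k cancels, giving:

C(lobe)/C(neck) = [I(lobe) − B]/[I(neck) − B].

She should estimate B from matching regions of the untagged seedlings, measure unsaturated regions containing comparable amounts of cortical cytoplasm, and calculate a ratio for each cell. She can then average within seedlings and treat each seedling as a replicate. The result describes where the subunit is, without establishing where it nucleates actin.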